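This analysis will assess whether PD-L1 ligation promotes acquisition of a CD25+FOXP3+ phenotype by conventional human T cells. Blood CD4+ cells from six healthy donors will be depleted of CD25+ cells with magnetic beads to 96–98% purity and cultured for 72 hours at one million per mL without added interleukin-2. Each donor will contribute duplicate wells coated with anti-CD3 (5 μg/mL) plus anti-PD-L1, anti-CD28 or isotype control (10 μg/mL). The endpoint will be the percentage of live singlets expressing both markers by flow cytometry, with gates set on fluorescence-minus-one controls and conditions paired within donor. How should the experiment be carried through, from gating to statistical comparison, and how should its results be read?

If this experiment falsely indicated acquisition of the phenotype despite clean controls, the likely blind spot would be the cells' origin. Fluorescence-minus-one controls locate gates but cannot distinguish newly positive cells from descendants of FOXP3-positive cells that escaped depletion.

Such cells probably make up roughly 1–3% of the input, including some with little CD25. Division takes a day or more to begin, leaving time for perhaps two or three rounds, and regulatory T cells proliferate poorly without added interleukin-2. Even a generous four-fold expansion from 2%, with every other cell static, gives only about 8%. Conventional cells will also divide, and every arm starts with the same contaminants. Outgrowth could therefore explain a difference of a few points, but hardly one of tens of points without extensive selective death, which cell counts would reveal.

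The other concern is that activated human conventional T cells transiently express both CD25 and FOXP3. This is likely here and would undermine a claim of regulatory function, but the stated question concerns only phenotype.

The experiment can proceed as planned. After fixable viability and surface staining, cells should be fixed and permeabilised for nuclear FOXP3 staining. Gating should run through lymphocytes including blasts, singlets, live cells, CD4 and the double-positive quadrant, with starting FOXP3 frequency and final live counts recorded. Duplicates are averaged to give six values per condition. The primary comparison is anti-PD-L1 against isotype by paired t-test, on logit-transformed proportions if needed, reporting donor differences and a confidence interval. Comparisons with anti-CD28 are secondary and can be Holm-adjusted. A consistent rise well above the starting contamination, with comparable cell recovery, supports the conclusion that plate-bound anti-PD-L1 promotes acquisition of the CD25+FOXP3+ phenotype. A very small rise remains ambiguous, and stable suppressive function would require separate testing.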